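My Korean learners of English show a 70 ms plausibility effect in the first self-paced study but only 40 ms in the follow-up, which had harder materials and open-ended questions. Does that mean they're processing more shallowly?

Not on that evidence alone. A 40 ms effect, if reliable, still shows sensitivity to plausibility, and the 30 ms drop could easily be sampling noise. Fit both studies together and test the plausibility by study interaction, using log reading times and random effects for participants and items.

If the drop holds up, check the spillover and sentence-final regions, since harder materials often delay or spread an effect. Then check whether the learners knew the critical words and whether the plausibility contrast was equally strong in both sets. Open-ended questions usually encourage more careful reading, if anything.

If harder also meant longer, compare baseline times on similar words. In a moving window, longer sentences can be read faster per word, which could shrink an effect in milliseconds, though that's uncertain for learners.

To test depth directly, keep the materials constant and vary only the question type, ideally with native controls. Have the learners rate plausibility and mark unknown words afterward.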